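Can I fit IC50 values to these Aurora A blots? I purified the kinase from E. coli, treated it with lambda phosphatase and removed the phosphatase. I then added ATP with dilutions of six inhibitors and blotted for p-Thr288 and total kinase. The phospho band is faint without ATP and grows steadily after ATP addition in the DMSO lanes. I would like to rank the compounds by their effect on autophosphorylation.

Best answer: Blots like these arise when a folded kinase puts phosphate back on a site that the phosphatase has cleared. An inhibitor slows that reaction, leaving a weaker band at a fixed time.

Stripping fails when a site can be modified only while the protein folds. Ser97 of DYRK1A is such a site, and assaying it calls for an activation-loop mimic, Y319E or Y319D, expressed at about 6 °C. Your DMSO lanes, however, show the band returning with ATP. Your mature enzyme performs the reaction you want to inhibit, so keep your preparation and go ahead with the fit.

Use a time point at which the vehicle signal is still rising linearly, and an unsaturated exposure. Normalise each phospho band to total kinase, then calculate activity as (inhibitor − no ATP)/(DMSO − no ATP). Fit a four-parameter logistic curve against concentration, and repeat independently to see whether close rankings hold. Keep ATP the same for all six compounds and report its concentration, because it affects the IC50 of competitive inhibitors.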